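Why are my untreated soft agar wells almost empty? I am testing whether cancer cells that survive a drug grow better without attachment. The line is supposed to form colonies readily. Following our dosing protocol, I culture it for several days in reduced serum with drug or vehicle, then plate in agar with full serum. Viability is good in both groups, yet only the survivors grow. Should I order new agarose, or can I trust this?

Look at the days before harvest first. Reduced serum during that period can leave a competent line barely able to form colonies, and full serum in the gel may not rescue it. This rests on a qualitative observation in one line, but it is easy to check in yours.

Rerun your pair alongside untreated cells kept in full serum from seeding, ideally with a full-serum drug arm too. Harvest everything identically, plate equal viable numbers in triplicate, and count after 10 to 20 days.

Read the full-serum untreated wells first. If they grow while the viable low-serum controls stay empty, your agarose is fine and preculture lowered the baseline. If both fail, investigate viability, the gel, and whether your stock can form colonies at all.

Keep both controls, since the low-serum one alone can inflate the drug's effect and the full-serum one alone can conceal it. Express counts per viable cell plated and take treated minus untreated within each serum level. Survivors that outgrow only the low-serum control may have retained or recovered an existing ability, so limit your claim to that condition.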